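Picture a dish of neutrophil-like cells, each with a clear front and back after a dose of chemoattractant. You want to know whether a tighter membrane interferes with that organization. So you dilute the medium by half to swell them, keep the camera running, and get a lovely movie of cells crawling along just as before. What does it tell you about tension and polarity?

It tells you very little, because cells buffer moderate swelling. Tension doesn't simply track dilution. Expect stimulated HL-60 cells to shrug off 140 milliosmolar, whereas at 70 they tighten and lose their fronts. So try several dilutions, keeping the attractant steady. Pull a membrane tether from each cell before, and again five minutes after, and take the weakest shock that reliably increases the pulling force. Only then interpret your movie. The evidence here is modest, and different groups get different answers, so test where your own cells give way.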